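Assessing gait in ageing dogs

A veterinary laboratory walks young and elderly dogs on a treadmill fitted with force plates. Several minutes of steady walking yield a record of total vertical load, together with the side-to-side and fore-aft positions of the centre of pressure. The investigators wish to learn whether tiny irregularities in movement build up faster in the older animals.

Let each log divergence curve set its own fitting interval. Follow it to its plateau, rescale a copy so that its start is zero and its maximum is one, and note when it first reaches 0.1 and 0.9. Fit the original curve between those times, unless a prolonged creep provides most of its height.

Choosing by gait period can mix rise with plateau. In humans, load diverges rapidly for roughly 0.5–0.75 stride, side-to-side position for 1.5–2, and fore-aft position for longer. Canine timings may differ and must be read from the plots.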